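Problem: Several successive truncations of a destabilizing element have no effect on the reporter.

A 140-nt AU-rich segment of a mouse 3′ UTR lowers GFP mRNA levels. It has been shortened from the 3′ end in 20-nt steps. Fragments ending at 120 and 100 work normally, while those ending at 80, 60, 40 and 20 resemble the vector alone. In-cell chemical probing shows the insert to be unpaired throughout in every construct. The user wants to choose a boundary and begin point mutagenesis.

A truncation can fail either because something necessary was removed or because what remains interferes. Interference is a concern when a cut leaves part of a folded domain that may mispair with the core. Several neighboring constructs can then fail together, and the remedy is to cut past the whole domain and see whether activity returns.

Here, probing shows an unpaired insert in both the working and the failing constructs. There is no structure to leave half trimmed and no sign of new pairing after a cut. Read the series in the usual way: the 3′ boundary lies between 80 and 100. Proceed as follows.

1. Express each result as (construct − vector)/(full length − vector), and choose a cutoff from the variation among controls. Both differences are negative for a working destabilizer, so full activity still equals one.

2. Adopt the fragment ending at 100, which is the shortest that works reproducibly. Add endpoints between 80 and 100 if you need finer resolution. No extra search for recovery is called for.

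3. Trim the 5′ end, then test both trims together. Repeated motifs can substitute for each other, so two individually harmless trims may fail in combination.

4. Confirm that the short fragment uses the original decay pathway. Inhibiting that pathway should relieve repression by both the fragment and the full segment.

5. Begin point mutagenesis within the fragment, including positions 81–100. If you also make internal deletions, compare them with scrambled replacements of the same size and with versions padded back to length at either end. Restored function points to length or spacing.

6. Before using the fragment elsewhere, test it beside the full segment at the new position. Keep some flanking sequence, because a fragment sufficient at one site may fail at another.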